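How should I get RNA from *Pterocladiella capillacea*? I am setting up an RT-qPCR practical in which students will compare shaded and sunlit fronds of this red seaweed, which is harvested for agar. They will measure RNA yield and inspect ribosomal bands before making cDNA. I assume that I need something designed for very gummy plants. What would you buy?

Start with phenol-free guanidine lysis and a silica column, such as the standard RNeasy Plant Mini kit, and add DNase treatment. Gummy tissue tends to send people to CTAB with lithium chloride, yet in two other agar producers, *Gelidium vagum* and *Gracilariopsis longissima*, the column gives severalfold more RNA with less degradation. The specialist PowerPlant kit gives low yields in those algae as well.

Since the mechanism is unresolved, treat that as a promising lead for *Pterocladiella* and check it before term. Grind one frozen batch, weigh out six equal portions, and put three through the column method and three through CTAB. After DNase, look for more than 1 µg of clean RNA and a 28S/18S ratio of at least 1.0. That tells you what works on your fronds, though not why.

If just one method meets the target, teach that one. If neither does, try the specialist kit or a different CTAB recipe. If both do, take the one with consistently better integrity, and in a tie give the students the easier column protocol.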